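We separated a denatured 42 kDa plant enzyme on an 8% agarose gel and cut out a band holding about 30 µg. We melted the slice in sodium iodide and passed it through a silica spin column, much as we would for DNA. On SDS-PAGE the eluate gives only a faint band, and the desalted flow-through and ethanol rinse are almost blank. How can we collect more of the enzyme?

Input equals flow-through plus rinse plus eluate plus retained protein. With the first three small, the last must be large, so the enzyme probably bound and never eluted. Stronger binding therefore cannot help much.

The suspected, unproven cause is oxidative crosslinking during melting. Reductant in the eluent alone is insufficient, so protection must come earlier. Add about 1% fresh DTT or β-mercaptoethanol before heating, with final concentrations of 5 M NaI and 1 M NaCl. Rinse with absolute ethanol and elute with 0.1% SDS in 20 mM Tris, pH 8. Confirm the gain against an unreduced slice.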